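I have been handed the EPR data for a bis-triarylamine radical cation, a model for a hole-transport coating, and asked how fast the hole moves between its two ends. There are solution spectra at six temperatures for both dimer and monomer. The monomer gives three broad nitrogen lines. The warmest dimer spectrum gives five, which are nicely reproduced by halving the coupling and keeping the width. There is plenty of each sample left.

My habit would be to exchange nitrogen alone at the monomer's width, but that freezes unresolved proton couplings that hopping really averages. The nice five-line fit proves neither negligible protons nor fast exchange, since proton narrowing and exchange broadening may cancel. So I need frozen-solution ¹H ENDOR of both compounds. If the spectra match, I will exchange the largest isotropic proton couplings alongside nitrogen, refit the monomer's residual width at each temperature without exchange, and then fit only the dimer's rate. Evidence for this is thin, so I will compare fits with and without protons.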